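If something is still there, is it still working?

When essential bacterial genes are edited in a mixed population, early sequencing still finds cells carrying harmful changes, probably because spare enzyme capacity delays the damage. Those changes look tolerated until further growth removes them.

Algae stored in darkness can keep a healthy fluorescence ratio with no measurable photosynthetic electron flow. The ratio describes the potential of whatever machinery remains, without making it work under sustained light.

Both readings ask less than real success does, so both flatter the sample.

**Exercise**

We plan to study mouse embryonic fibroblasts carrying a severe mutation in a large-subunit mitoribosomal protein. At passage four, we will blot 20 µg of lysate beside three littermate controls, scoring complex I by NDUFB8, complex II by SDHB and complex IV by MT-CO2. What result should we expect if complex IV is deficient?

**Solution**

The plan judges a whole enzyme by the presence of one part. A part can persist when the whole has failed, because function has further requirements. Here the MT-CO2 band corresponds to the lingering bacteria or the fluorescence ratio, and complex IV activity to growth or electron flow.

It is tempting to predict a faint band, since mitoribosomes make MT-CO2. Yet in human fibroblasts it can stay normal despite complex IV deficiency, even in fatal mitoribosomal disease. That evidence is thin, and in mice it is only grounds for suspicion. Be prepared for either band: a normal one, beside low NDUFB8, could disguise a combined defect as isolated complex I deficiency.

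Waiting exposes the harmful bacterial edits, but isn't known to help here. Instead, blot nuclear-encoded COX4 on a separate membrane and assay respiratory chain activities. Call complex IV deficient if its activity is below the reference range, and spared only if activity and several subunits are normal.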